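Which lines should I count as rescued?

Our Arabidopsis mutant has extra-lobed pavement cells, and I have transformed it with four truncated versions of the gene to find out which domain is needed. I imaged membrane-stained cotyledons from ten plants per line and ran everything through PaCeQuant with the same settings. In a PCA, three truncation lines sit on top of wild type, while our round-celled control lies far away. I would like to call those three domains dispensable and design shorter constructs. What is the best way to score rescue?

Best answer: First find out which cells reached your table. Automated segmentation can miss or split large, highly lobed cells. A line that failed to rescue would lose its most abnormal cells and could look rescued, leading you to discard a necessary domain. Identical settings, extra cells and direct tests against wild type all leave this bias intact. Your control only shows that you can detect reduced lobing.

1. Overlay the outlines on the raw images. For every line, including the untransformed mutant, count complete, in-focus cells that were missed or split, and note their shapes.
2. Most importantly, choose cells without the software. Draw a diagonal across each field and outline every complete, in-focus cell touching it in ImageJ, blind to genotype. Aim for 60 to 100 or more cells from 7 to 20 or more plants per line, in each of two or three replicates.
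3. Measure area, circularity (4π × area / perimeter²) and solidity (area / convex hull area). Lower values of the last two generally mean more lobing.
4. Compare the methods within each line, especially in the large-area and low-circularity tails. Diagonals favor big cells, so also compare detected with missed cells inside your traced sample. Disagreement on the same cell points to outlining differences.
5. Estimate each line's difference from wild type both ways, with plants as replicates. If detection depends on shape or the estimates disagree, score rescue from the tracings.
6. Call lobing restored only if the traced sample's confidence interval excludes a meaningful remaining defect. Label automated lobe counts, lobe widths and PCA as describing detected cells.

If nearly all eligible cells are outlined correctly and the methods agree across all shapes, the automated numbers should do. Evidence for this bias is limited, and PCA alone can hide modest shifts, so let your own images decide. Those three lines may really be rescued.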